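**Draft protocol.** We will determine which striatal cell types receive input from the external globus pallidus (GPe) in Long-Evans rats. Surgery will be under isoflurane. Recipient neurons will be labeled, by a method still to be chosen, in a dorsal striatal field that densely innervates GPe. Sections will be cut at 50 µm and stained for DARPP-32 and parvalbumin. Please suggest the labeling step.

**Comments.** Connections run in both directions here, giving a mobile label rival ways in. Rival explanations can't be ranked safely by pathway size. They need a measurement on which they disagree.

AAV1 could backfill projection neurons and inflate your DARPP-32 share, but that risk is easily overestimated, at the cost of a useful tool. From rat GPe it appears, for reasons unknown, to label mainly recipients. Since other laboratories get mixed results, build in this check:

1. Inject AAV1-Flpo into GPe at 7 × 10^12 vg/mL. Add a striatal Flp-dependent reporter after a week, then wait over two weeks.
2. Give comparison rats 5% FluoroGold at that GPe site, at least four days before perfusion. Expect equal labeling of matrix and striosomes.
3. Label GPe axons separately, confirming VGAT rather than VGluT1 or VGluT2. Expect about fivefold denser boutons in matrix.
4. Stain for mu-opioid receptor and count equal, adjacent striosome and matrix areas within the reporter's spread.
5. Calculate matrix/(matrix + striosome) by animal. Classify the cells as putative recipients if the viral value shifts strongly from FluoroGold's toward the bouton pattern.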